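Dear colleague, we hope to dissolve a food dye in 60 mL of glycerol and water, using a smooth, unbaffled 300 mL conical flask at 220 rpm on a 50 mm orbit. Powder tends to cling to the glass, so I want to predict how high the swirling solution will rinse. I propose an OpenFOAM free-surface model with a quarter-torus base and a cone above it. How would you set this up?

Change the junction first. In OpenFOAM, for 40 mL of water in a 250 mL flask at 250 rpm on a 25 mm orbit, your construction's kink adds a false shoulder and lowers crest and tail by up to about 15 mm. Whether your mixture behaves likewise is open, but if so, you would underestimate the rinsed zone.

Take maximum inner radius R, corner radius r and cone angle α from vertical. Sweep the base arc through 90° + α, reaching height r(1 + sin α) and radius R − r(1 − cos α). Attach the cone there and simulate that tangent wall.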